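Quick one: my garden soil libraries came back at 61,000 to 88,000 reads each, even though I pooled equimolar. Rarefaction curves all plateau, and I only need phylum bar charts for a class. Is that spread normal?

Yes, that's normal, and a 1.4-fold spread is good pooling. Small differences in quantification, pipetting and clustering routinely give twofold or more. Since your curves plateau, you have plenty of depth. Convert each sample's counts to percentages and plot them without rarefying. Grouping phyla below about 1% as "Other" will keep the bars readable.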